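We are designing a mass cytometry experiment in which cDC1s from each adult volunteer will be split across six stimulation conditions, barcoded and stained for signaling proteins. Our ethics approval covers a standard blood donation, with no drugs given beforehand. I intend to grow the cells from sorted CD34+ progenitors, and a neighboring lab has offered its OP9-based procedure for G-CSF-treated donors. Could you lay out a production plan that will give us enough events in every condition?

Your event counts will depend chiefly on how you start the culture. The borrowed procedure may suit mobilized cells, but those from untreated adults can remain static in feeder-free cytokines and produce little on OP9 alone. Put them directly onto human bone marrow mesenchymal stromal cells (MSCs) mixed 3:1 with OP9-hDLL1. This should multiply them roughly a hundred times, yield about tenfold more viable cells than OP9/OP9-hDLL1, and raise the cDC1-like percentage.

1. On day −1, detach both feeders using 0.05% trypsin. Give the MSCs 16 Gy and the OP9-hDLL1 30 Gy.
2. Dispense 2,250 MSCs with 750 OP9-hDLL1 per well into 96-well round-bottom plates. The medium is IMDM containing 10% fetal calf serum, 50 µM β-mercaptoethanol, penicillin and streptomycin.
3. On day 0, wash gently to remove floating feeders, then seed 1,000 newly sorted CD3−CD19−CD34+c-KIT+ progenitors in each well.
4. Include FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 ng/mL each), IL-7 (1 ng/mL) and M-CSF (0.5 ng/mL). Renew half of this complete medium at intervals of six or seven days.
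5. Collect the cells between days 14 and 21. Identify your population with CLEC9A and XCR1, and include CD14 and SIRPα to separate monocytic and cDC2-like cells. CD141 by itself would let monocytic cells into the gate.
6. Calculate starting progenitors as the total events required divided by (gated cells per progenitor × recovery). Recovery must cover any sorting plus staining and acquisition losses. Meet that number with extra wells at the same density.

These amounts are workable settings from a single group and are not proven optima. Other groups have had varied outcomes, including success without MSCs. Before recruiting, divide a few donors' progenitors between the two stromal mixtures and carry them through to the instrument. That will check the benefit, fix the harvest day and supply the numbers for step 6.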